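In mice given the dopamine D2 receptor blocker raclopride (1 mg/kg intraperitoneally, one hour beforehand), open-field locomotion rises while pulsed green light is delivered to the ventral hippocampus, even without an opsin, the protein that makes neurons light-sensitive. Without the drug, opsin-free mice show no such rise. Testing controls only drug-free, then drugging only the opsin animals, can therefore make a nonspecific rise look like an optogenetic effect that survives receptor blockade.

One possible explanation is that visible flashes rouse sluggish animals. Another is that drugged mice drift upward in activity over the session, regardless of light. The following design covers either cause.

1. Give both opsin and opsin-free mice drug and vehicle (saline) in counterbalanced order. Three days between sessions is workable for raclopride. Match light power, timing and previous exposure.

2. For each session, subtract baseline distance per minute from light-on distance per minute. Avoid percentages, which a suppressed baseline inflates.

3. Examine the controls under drug and vehicle separately, because pooling can hide their rise.

4. Within each treatment, subtract the controls' mean change from the opsin group's, and calculate a confidence interval. This estimates the opsin-specific effect, assuming that specific and nonspecific effects add. Compare it between drug and vehicle to test whether the drug weakens it. Weakening could reflect general motor suppression rather than blockade of the stimulated pathway.

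5. Claim that the effect survives only if drugged opsin mice reliably rise more than drugged controls. A wide interval spanning zero leaves survival unresolved.

This design exposes the nonspecific rise but does not remove it. To check your own setup cheaply, give existing opsin-free mice two drugged sessions, one with the laser and one without, in counterbalanced order. Tether them in both, and compare changes over the same minutes. A larger rise, or smaller fall, with the laser implicates light, so first try shielding the fibre connections, then retest. A similar rise in both indicates drift, so keep comparisons time-matched and vary the light's onset. No rise and no difference between sessions, with narrow intervals, means the problem is negligible there. Whatever the outcome, these drugged controls are your reference.

Whether the rise occurs with other doses, sedating drugs, wavelengths, brain sites or readouts such as freezing isn't established, so run the check in those cases. Drug-free light controls remain right for drug-free experiments, and drug versus vehicle is enough when you measure behaviour before any light is delivered. Whenever you want to claim that an optogenetic effect survives a drug, compare against opsin-free animals given the same drug and light.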